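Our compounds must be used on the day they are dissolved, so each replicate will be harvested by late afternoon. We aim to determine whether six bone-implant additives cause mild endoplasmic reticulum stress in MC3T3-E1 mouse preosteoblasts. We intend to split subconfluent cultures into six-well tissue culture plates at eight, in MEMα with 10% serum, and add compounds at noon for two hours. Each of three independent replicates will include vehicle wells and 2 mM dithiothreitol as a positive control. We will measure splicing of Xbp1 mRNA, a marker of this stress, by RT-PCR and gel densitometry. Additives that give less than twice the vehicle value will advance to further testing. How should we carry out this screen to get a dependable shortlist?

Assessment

Splitting at eight and dosing at noon gives your cells only four hours to recover. They will have attached, but will still be spreading, replacing surface proteins and adjusting to fresh serum. That places demands on the endoplasmic reticulum and can transiently raise Xbp1 splicing in every well, including the vehicle.

Because your cutoff is a ratio, this background does not cancel. Suppose an additive adds ten percentage points of splicing. Against a resting baseline of 5%, it gives 15%, a threefold rise, and is rejected. Against 25%, it gives 35%, only 1.4-fold, and advances. Dithiothreitol at 2 mM drives splicing so strongly that it could still look convincing, and three replicates would simply repeat the same bias.

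The two-hour exposure worries me less. IRE1 splices existing mRNA, so a direct disturbance of protein folding shows within that time, and slower effects belong in your further testing. Gel densitometry is also adequate for a twofold difference. The two products differ by 26 bases and resolve on a suitable gel, and sharing primers within one reaction largely cancels differences in RNA input.

Compound instability does not force the short recovery either. It limits the interval between dissolving and harvesting, but places no limit on when you seed the cells. You can give them much longer to settle and still finish by mid-afternoon.

I would therefore seed the plates about two days ahead, at a density that leaves them subconfluent at dosing. Dissolve the compounds on the day, add them at noon in a small volume to the existing medium, and harvest at two with your planned controls and replicates. Before applying the twofold rule, confirm that vehicle wells show low, consistent splicing. I cannot say how large the replating response would be in your cultures, but it is a credible enough risk of passing mildly stressful additives that I would not trust a shortlist from same-day plating.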